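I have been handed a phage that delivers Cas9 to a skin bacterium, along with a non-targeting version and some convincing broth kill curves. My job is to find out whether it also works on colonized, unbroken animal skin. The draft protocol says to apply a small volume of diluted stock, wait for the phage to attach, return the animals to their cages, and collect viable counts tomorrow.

What has to happen after attachment? The cells still have to build Cas9 and its guide, and my kill curves run for hours. That little puddle will last perhaps 15 minutes. If drying shuts down expression, as seems likely, I could use an enormous dose, see nothing, and wrongly blame the construct.

So I need a hydrogel, checked for harmlessness to both phage and host. I'll multiply the bacterial load by my intended phage-to-cell ratio, put that many particles in 10 µL, and fold them into about 40 µL of gel. It goes over the whole patch and stays wet. Non-targeting and phage-free controls get the same gel.

First I'll time how long it stays moist on an animal. If that falls short of the broth killing time, every group gets more gel or a non-absorbent cover, which I'll also sample.

My readout is the non-targeting mean log₁₀ count minus the targeting mean. The case for gel is thin and may not extend to my organism, so I'll also run both phages in buffer.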